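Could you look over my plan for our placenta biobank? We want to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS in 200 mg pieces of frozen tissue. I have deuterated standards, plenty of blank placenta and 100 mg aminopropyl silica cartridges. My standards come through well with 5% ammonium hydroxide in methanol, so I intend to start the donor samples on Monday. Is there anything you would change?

Make up your ammonia in acetonitrile, and test it on spiked placenta before using donor tissue. With meconium, ammonia in methanol brings interferences off the cartridge even though standards look excellent. In acetonitrile, it takes off EtS and leaves EtG with the impurities, which you can then separate using two acid strengths. Placenta needs its own optimization, so treat these meconium conditions as a starting point.

1. Mix all reagents by volume on the day.
2. Spike 200 mg blank tissue with analytes and deuterated standards. Homogenize in 0.5 mL methanol, add the full 1 mL of acetonitrile, and spin down.
3. Prepare the cartridge with 1 mL methanol and then 1 mL of 1% formic acid in water.
4. Pass the supernatant through, follow with 1 mL methanol, and pull vacuum for 3 minutes.
5. Recover EtS using 1 mL of 5 parts ammonium hydroxide (25%) to 95 parts acetonitrile.
6. Flush out impurities with 1 mL of 1% formic acid in methanol, then 1 mL methanol, and dry for 3 minutes. Keep this after the ammonia step, since EtG retention is only established in that order.
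7. Recover EtG in another tube using 1 mL of 3% formic acid in methanol.
8. Dry the tubes separately under nitrogen at 50 °C, or ammonium formate will form and suppress your signal. You can then unite the residues in 100 µL of 0.1% aqueous formic acid.

During this pilot, keep and assay the flow-through and every wash too. If EtG turns up in the 1% wash, use less of it or lower its acid content.

Finally, spike a blank extract after cleanup and compare its response, B, with the same amount in solvent, A. Your percentage matrix effect is 100 × (B/A − 1). Some effect may well persist, so build your calibration curve in blank placenta.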